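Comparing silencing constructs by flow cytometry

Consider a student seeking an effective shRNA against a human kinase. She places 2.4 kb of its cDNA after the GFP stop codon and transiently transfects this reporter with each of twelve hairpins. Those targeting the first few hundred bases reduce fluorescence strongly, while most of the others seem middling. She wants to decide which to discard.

The middling hairpins target sites far from GFP in a long insert. Inserts of 1.5–3 kb can understate knockdown, and distant sites tend to leave more fluorescence, so her ranking may partly reflect position. Before discarding anything, she should divide the cDNA into overlapping fragments of about 400–650 bp and clone each, in sense orientation, directly after GFP's stop codon. Each hairpin is then measured on its matching reporter against that reporter's empty-vector control. Because evidence for this size range is limited, she should verify the winners on the endogenous message.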